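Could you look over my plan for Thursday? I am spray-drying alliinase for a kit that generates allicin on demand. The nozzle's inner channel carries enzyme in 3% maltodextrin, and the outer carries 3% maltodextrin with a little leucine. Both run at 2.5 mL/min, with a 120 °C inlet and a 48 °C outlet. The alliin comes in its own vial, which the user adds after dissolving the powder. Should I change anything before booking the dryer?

Run it as planned, with the enzyme inside. That position becomes costly when alliin is sprayed in the same droplet, probably because it diffuses into the wet core and is converted before drying ends. In that case, you would feed alliin inside and enzyme outside. Your alliin stays in its own vial until use, so the enzyme has nothing to consume in the dryer. Keep your mild temperatures, compare activity per milligram of protein in the feed and the redissolved powder, and pack the batch sealed and dry.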